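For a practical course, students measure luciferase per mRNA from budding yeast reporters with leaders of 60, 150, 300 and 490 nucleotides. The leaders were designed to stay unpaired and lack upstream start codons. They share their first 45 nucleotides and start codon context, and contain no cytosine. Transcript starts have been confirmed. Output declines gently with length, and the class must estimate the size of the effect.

Divide each leader's protein per mRNA by that of the shortest, and plot the ratios against length.

Question 1. When would this plot exaggerate the cost of length?

It can do so when designing against pairing enriches repressive cytosine-rich motifs that accumulate in longer leaders, or when truncation changes the cap end.

Question 2. Does either apply here?

Neither does. Leaders without cytosine cannot contain those motifs, and the cap ends match.

Question 3. What should the class report?

It should report the measured decline, with its uncertainty, as the length effect for this series. No redesign is needed.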